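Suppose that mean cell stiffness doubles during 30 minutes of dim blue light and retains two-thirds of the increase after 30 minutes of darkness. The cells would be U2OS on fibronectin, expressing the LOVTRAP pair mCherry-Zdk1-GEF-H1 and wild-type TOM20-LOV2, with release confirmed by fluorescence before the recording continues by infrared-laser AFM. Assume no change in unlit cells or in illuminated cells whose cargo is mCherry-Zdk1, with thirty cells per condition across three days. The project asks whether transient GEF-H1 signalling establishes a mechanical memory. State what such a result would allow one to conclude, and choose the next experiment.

Blue light releases Zdk1, but it can also heat cells and generate reactive oxygen through flavins. The illuminated mCherry-Zdk1 cells share that exposure and the mitochondrial anchor, so their flat response argues against either explanation. Repeated indentation and spreading on fibronectin can stiffen cells too, but would have done so in the unlit group. The infrared laser lies well outside LOV2 absorption, so I don't expect the measurement to hold the trap open.

That leaves the cargo. Besides activating RhoA, GEF-H1 binds microtubules and other partners, which could retain it once it leaves the mitochondria. Wild-type LOV2 returns to its dark state within a minute or two, but that only makes the trap available again. Recapture also requires GEF-H1 to come free, and a pool exchanging slowly with microtubules could keep feeding RhoA long after the light goes off. The mCherry-only cargo lacks those interactions, and the fluorescence check established release alone. I therefore can't assume that thirty minutes of darkness means thirty minutes without signal.

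The result would show that releasing GEF-H1 causes stiffening that outlasts illumination by at least half an hour. Thirty cells per condition over three days would support that, but both mechanical memory and a lingering input predict it. Blocking ROCK wouldn't separate them, since either could depend on continuing contraction.

I would next repeat the same light and dark schedule while following mitochondrial and non-mitochondrial mCherry-Zdk1-GEF-H1 alongside stiffness, comparing each cell with its own baseline. Sparse imaging at 561 nm would avoid reactivating LOV2.

If the released pool returns to baseline within minutes while stiffness stays high, I would read that as evidence for memory downstream of GEF-H1 release, and go on to ask what stores it. If the cargo lingers and stiffness tracks it, continued signalling is the simpler explanation, and I would need a construct that is recaptured promptly before claiming memory. The recapture time course is the experiment to do next.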